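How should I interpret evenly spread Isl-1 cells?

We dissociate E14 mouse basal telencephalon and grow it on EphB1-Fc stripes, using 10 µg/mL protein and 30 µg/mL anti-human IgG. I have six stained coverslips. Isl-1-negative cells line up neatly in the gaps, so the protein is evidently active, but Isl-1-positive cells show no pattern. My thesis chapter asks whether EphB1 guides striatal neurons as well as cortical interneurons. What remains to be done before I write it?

You need a stronger coating before you can call the striatal neurons unresponsive. A dose that repels interneurons can be too weak to stop their neighbours, even when those neighbours detect it.

1. Make your main condition 50 µg/mL EphB1-Fc, preclustered with 80 µg/mL fluorescent anti-human IgG. Run your present recipe alongside it. The antibody does not have to rise fivefold with the protein.
2. Prepare an Fc-only control for each dose, matching molarity and antibody concentration.
3. Coat the stripes for 30 minutes at 37°C and overlay with laminin and poly-L-lysine. Plate about 750 cells/mm², fix after two days, and stain for Isl-1.
4. Count positive and negative somata separately, because opposite preferences can cancel in a pooled count. Divide counts by the corresponding stripe areas to get densities, then calculate D_on/(D_on + D_off). No preference gives 0.5.
5. Adopt the dose that resolves both behaviours with controls near 0.5. At the higher dose, expect striatal neurons to gather on the stripes while interneurons keep off them.
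6. If the striatal cells remain even, stain for Src phosphorylated at tyrosine 418. A difference between cells on and off the stripes suggests detection and is a reason to try more protein.
7. If they accumulate, distinguish arrest from attraction or adhesion by time-lapse imaging. Alternatively, give explants 5 µg/mL soluble EphB1-Fc and score migration by cell type, since total outgrowth can conceal the effect.
8. For a pathway check, ask whether a Src activator at 5 µM removes accumulation at the high dose. The inhibitor PP2 at 5 µM can put both populations on low-dose stripes, so that outcome alone does not prove arrest.

The evidence behind these doses is thin, and the threshold and optimum are unknown. Confirm them with your own protein lot and surface.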